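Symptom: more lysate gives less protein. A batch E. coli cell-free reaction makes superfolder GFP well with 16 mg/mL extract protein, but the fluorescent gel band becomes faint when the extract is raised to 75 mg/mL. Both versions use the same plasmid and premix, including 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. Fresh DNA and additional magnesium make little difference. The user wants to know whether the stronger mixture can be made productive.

Likely cause: the best nucleoside triphosphate (NTP) level climbs with extract concentration, and the premix was tuned for dilute reactions. Magnesium alone seldom rescues this much extract.

Remedy: prepare the premix without NTPs and add them separately. Take 1× as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Begin with 2× and about 14 mM added magnesium, then compare 1×, 2× and 3× at both 16 and 75 mg/mL. Do not screen only in dilute extract, where high NTPs inhibit. If output is still climbing at 3×, continue toward 6×.

Next, readjust magnesium around the best level. Count what the extract brings in, and allow for about 3.3 mM of magnesium-binding nucleotide per 1×. Keep quantifying unboiled samples by SDS-PAGE against purified GFP on the same gel, because dense lysate autofluoresces.

Expect to regain much of the normal yield, with little gain beyond it. These amounts rest on one extract preparation method and one reporter, so confirm the improvement on separate days.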